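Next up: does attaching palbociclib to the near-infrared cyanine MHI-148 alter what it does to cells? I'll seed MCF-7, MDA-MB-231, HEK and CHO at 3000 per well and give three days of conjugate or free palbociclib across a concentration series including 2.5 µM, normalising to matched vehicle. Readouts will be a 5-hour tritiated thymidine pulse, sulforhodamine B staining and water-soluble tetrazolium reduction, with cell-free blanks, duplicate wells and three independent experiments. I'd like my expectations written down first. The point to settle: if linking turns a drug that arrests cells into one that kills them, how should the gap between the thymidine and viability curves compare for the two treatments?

The three readouts measure different things. Thymidine reports DNA synthesis during the final five hours, whereas sulforhodamine B reports accumulated protein and tetrazolium reports total reducing activity. A cell arrested in G1 by palbociclib stops incorporating thymidine but stays attached, metabolises and continues to enlarge. Thymidine can therefore approach zero while the other signals remain substantial. A dead cell eventually loses all three.

One concern is that MHI-148 could be toxic itself, alone or alongside palbociclib, since such cyanines accumulate in mitochondria. To explain a switch to killing, it would need to remove much of the culture at the concentrations where the conjugate acts. That seems unlikely at around 2.5 µM with little light exposure, although it is more plausible at the top of a wide series. Dye alone and an unlinked equimolar mixture would establish whether the linkage is responsible, but they do not alter how arrest and death appear in these assays.

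Optical interference is another possibility. However, the dye absorbs mainly near 780 nm, far from the measurements at roughly 450 and 510–565 nm, so retained dye should contribute little. A reference wavelength in the far red should be avoided.

The expectation to record is a wide gap for free palbociclib and a much narrower one for a conjugate that kills. With palbociclib, thymidine should fall at lower concentrations, while the viability curves stay shallow or plateau, possibly without reaching 50% inhibition. This should be clearest in MCF-7 and also evident in MDA-MB-231, while HEK and CHO may respond too weakly to show much gap. With a lethal conjugate, all three curves should fall towards background over similar concentrations, giving a viability-to-thymidine IC50 ratio nearer one. Protein falling below its level at the start of treatment would confirm net cell loss.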